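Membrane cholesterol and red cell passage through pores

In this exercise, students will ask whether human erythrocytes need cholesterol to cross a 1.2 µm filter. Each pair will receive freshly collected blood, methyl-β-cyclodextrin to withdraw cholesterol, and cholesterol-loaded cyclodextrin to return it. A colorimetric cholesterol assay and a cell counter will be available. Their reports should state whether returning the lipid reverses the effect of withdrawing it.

Reversal must be judged by two measurements, because an erythrocyte can hold a normal amount of cholesterol without deforming normally.

Prepare four tubes of washed cells at room temperature. Leave the first untreated. Incubate the second and third in 0.9 mM methyl-β-cyclodextrin for 30 minutes and wash, then give the third 3.5 µg/mL cholesterol-loaded cyclodextrin for 60 minutes. Treat the fourth with a cyclodextrin–cholesterol mixture that causes no net change in content. Wash all four, assay their cholesterol, and filter them identically, dividing cells collected by cells applied.

The third tube will look normal in the assay but filter much like the second. Its cells also still lack the cholesterol-enriched domains of the rim, which is one possible reason for their poor passage. The result thus cannot exclude a role for cholesterol.

A rescue requires both measurements to match the first tube. If the fourth tube filters poorly, review reagents and technique and repeat the exercise. If it filters normally, report the third tube as restored in content but not in filterability.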